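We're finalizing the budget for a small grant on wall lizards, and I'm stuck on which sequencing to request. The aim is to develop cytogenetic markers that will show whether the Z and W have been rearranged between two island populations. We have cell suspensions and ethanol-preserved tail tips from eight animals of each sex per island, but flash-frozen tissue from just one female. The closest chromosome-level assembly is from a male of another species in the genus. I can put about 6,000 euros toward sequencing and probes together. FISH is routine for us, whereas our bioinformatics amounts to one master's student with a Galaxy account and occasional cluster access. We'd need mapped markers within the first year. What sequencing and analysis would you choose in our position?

I'd choose low-coverage Illumina sequencing and satellite FISH, which your student can manage within the year.

- Spend about €2,000 sequencing four animals per sex per island from tail tips, individually, at 2 to 3x.
- Run comparative RepeatExplorer2 and TAREAN on subsampled reads in Galaxy. Map the full reads to the relative's assembly to confirm Z regions by their halved female coverage.
- Allow €1,500 for about ten repeat probes, including telomeric and microsatellite motifs. Split the satellites roughly evenly between consistently female-enriched families and highly or moderately abundant ones regardless of sex ratio. An unbiased family can occupy different positions on Z and W, flagging a possible rearrangement that read counts miss.
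- Reserve €2,500 for three or four regional single-copy Z oligo pools, since satellites may leave the Z unmarked and marker order is what reveals inversions.

Shifted W bands can also reflect repeat expansion, so interpret them cautiously and check several animals per sex per island. Keep the frozen female for later long reads, as one assembly can't compare the islands.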